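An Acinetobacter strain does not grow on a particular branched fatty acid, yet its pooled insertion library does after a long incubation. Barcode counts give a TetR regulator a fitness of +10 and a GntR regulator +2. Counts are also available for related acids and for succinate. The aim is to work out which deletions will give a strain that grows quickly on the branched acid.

A mutant that doubles d times multiplies by 2^d. Taking log2(final abundance/initial abundance) and centering on the typical gene gives

fitness ≈ d(mutant) − d(typical).

Here d(typical) is near zero. Thus +10 means about ten doublings, however slowly they came.

Now suppose repressors A and B restrict consecutive steps, so that flux is roughly min(step A capacity, step B capacity). Removing A raises flux only to the trickle that B allows. Removing B leaves the tighter block intact and achieves almost nothing. Removing both lifts both limits, but no single-insertion mutant has that genotype.

The partner must therefore be inferred. Take all regulators with fitness above 1 and t above 4. Prefer one strongly enriched on related acids but not succinate, lying beside negatively scoring catabolic genes that could complement TetR's targets. If GntR qualifies, build in-frame deletions of TetR, GntR and both at once, because a failed single cannot rule out the double.

This model is unconfirmed and assumes that the enzymes exist. Test all three against the parent in replicated growth curves, and retain a single if it equals the double.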